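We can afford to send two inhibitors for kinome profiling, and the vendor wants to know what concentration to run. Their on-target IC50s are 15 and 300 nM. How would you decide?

I would run both at 1 µM if the question is what else they hit at a typical working concentration. It is a common screening concentration, so you can also compare with published profiles. However, it is about 67 times the IC50 of one compound and only 3 times that of the other, so the weaker one could look misleadingly clean.

If the aim is to compare selectivity, use the same multiple of each IC50. About 30 times is a good compromise, which means 0.5 µM and 10 µM. That would be my choice if you are picking between them as probes.

Before ordering, I would check these points:

1. Consider what you will use in cells. The profile should cover that exposure, so go higher if your experiments need it, allowing for the fact that permeability and millimolar cellular ATP usually reduce potency.
2. Match the assay conditions. For ATP-competitive compounds, IC50 rises with ATP, so confirm that your two values are comparable and ask what the vendor uses. ATP near each kinase's Km is sensitive to off-targets, while 1 mM better reflects cells. Competition binding panels generally omit ATP.
3. Confirm that the weaker compound is soluble at 10 µM in assay buffer, since aggregation produces false hits. If it is marginal, use 3 µM and 150 nM, keeping both at ten times their IC50s.
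4. Make sure the intended target is on the panel as a positive control. At 30 times the IC50, expect roughly 97% inhibition under matching conditions.

Ask for duplicates, and check purity by LC-MS before shipping. Keep some money for dose-response curves on the important hits, starting with those inhibited by more than about 70%, because single points rank potency poorly. An off-target inhibited by 50% has an IC50 near the screening concentration, which gives you a quick estimate of your selectivity window.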